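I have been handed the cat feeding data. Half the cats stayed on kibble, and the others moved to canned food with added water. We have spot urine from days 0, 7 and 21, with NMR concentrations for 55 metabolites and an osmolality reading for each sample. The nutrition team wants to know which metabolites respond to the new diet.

A rushed analysis would credit the diet with changes caused by water. If osmolality halves on canned food, dividing by it doubles anything that stays flat, including fitted noise and imputed constants. Creatinine normalization shares that flaw, so I need to screen the raw concentrations first.

I will inspect peak assignments and fits in the most dilute urines, then count values below the quantification limit for each diet and day. Broadly unreliable metabolites get dropped or confined to comparisons where they are measurable. Occasional low readings stay, flagged, and true nondetects are treated as censored.

Next I will plot log concentration against log osmolality. A slope near one supports division, while a narrow, flat band argues against it. I must also look within each diet and day, because a real dietary increase could flatten the pooled slope. No cutoff has been validated, so I will weigh confidence intervals and assay precision.

Compounds that ignore dilution get documented and examined undivided. Only for those passing both checks will I model log(concentration/osmolality).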